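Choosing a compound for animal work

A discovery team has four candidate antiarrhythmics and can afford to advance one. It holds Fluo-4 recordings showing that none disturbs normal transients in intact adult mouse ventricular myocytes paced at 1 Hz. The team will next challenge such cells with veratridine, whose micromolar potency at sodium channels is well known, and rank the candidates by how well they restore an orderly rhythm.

The ranking is meaningful only if the challenge is reversible. Beating cells accumulate sodium, and hence calcium, when only a few channels are modified. Micromolar veratridine can overload them permanently, making every candidate look useless. Begin around 20 nmol/L, count transients falling between stimuli, and adjust in small steps until these persist without hypercontracture. This pilot is necessary because the starting figure rests on little evidence. Then record each cell with and without a candidate, and rank by 1 − (mean count with veratridine plus candidate)/(mean count with veratridine alone).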